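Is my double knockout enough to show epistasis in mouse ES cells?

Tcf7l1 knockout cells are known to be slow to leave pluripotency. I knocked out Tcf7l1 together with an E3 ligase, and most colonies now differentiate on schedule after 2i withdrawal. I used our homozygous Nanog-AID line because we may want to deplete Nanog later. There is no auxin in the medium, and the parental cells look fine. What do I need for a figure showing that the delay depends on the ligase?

The standard figure would compare your knockouts with their parent and treat Nanog-AID as background, but it could credit the ligase with something the tag did. An uninduced degron can reduce its protein about tenfold, even in cells lacking TIR1. The parent may tolerate a reduction that abolishes a mutant phenotype, so using one parental line throughout does not make the effect drop out.

Start by writing the tag into each genotype as a mutation. Yours deserves particular attention because Tcf7l1 represses Nanog, and lowering Nanog could directly offset the knockout.

Next, blot tagged and untagged cells without auxin, in 2i and at matched stages after withdrawal. Use anti-Nanog, since anti-AID shows nothing in the reference lane. The tenfold figure rests on limited evidence, and only this measurement tells you about your allele.

The decisive experiment is to score differentiation in wild type, each single knockout and the double knockout, with and without the tag. If time is short, begin with the untagged double and the tagged Tcf7l1 single. The delay described in the literature cannot substitute for that control.

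In each background, calculate:

Ligase effect = fraction differentiated in the double − fraction differentiated in the Tcf7l1 single.

Take the uncertainty from independent cultures. An effect that holds with untagged Nanog supports your claim. A tagged single that is already rescued identifies the tag as a suppressor. Rescue seen only in the tagged double should be described as a joint effect.

If the tag contributes, bring Nanog back to its untagged level and see whether the delay returns. Alternatively, lower Nanog another way in untagged mutants and look for the same rescue.

Don't discard the ligase merely because the untagged double stays delayed. Other stabilized substrates might obstruct differentiation separately, and you would need to disable that route and test again. Finally, plenty of tags are innocent. If levels and knockout phenotypes agree between backgrounds, make the standard figure.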